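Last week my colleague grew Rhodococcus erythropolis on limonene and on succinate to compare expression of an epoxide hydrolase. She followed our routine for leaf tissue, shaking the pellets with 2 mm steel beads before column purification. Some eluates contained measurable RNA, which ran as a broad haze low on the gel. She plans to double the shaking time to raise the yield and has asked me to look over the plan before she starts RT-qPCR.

The haze suggests degraded RNA, and more shaking is unlikely to rescue it. Steel beads of this size open Rhodococcus unreliably and probably shear what they release. Expression ratios from these eluates could reflect unequal damage.

She should grow fresh cultures and replace the beating with enzymatic lysis, which works despite the mycolic acid coat if the dose is high enough. Each pellet of about 10 mg, freed of medium, goes into 100 µL of lysozyme at 40 mg/mL for 60 minutes at 37 °C. A couple of milligrams per millilitre for a quarter of an hour is no substitute, and SDS brings no benefit. She should then add the kit's lysis buffer and keep her silica columns, because switching to TRIzol would probably lose the intact RNA again.

She can expect most preparations to succeed, but should confirm this on both carbon sources. A good lane has two crisp ribosomal bands, with 23S about 1.4 to 1.5 times as bright as 16S. DNase treatment and controls without reverse transcriptase are also needed, as DNA carryover can be substantial.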